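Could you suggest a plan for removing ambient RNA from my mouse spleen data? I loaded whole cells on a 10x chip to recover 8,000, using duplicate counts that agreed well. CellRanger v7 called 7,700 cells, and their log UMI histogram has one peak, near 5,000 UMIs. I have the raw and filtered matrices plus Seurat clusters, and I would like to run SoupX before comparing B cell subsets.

Use your calls as they are. SoupX can overestimate contamination when CellRanger calls far more cells than expected and the surplus forms a separate low-UMI peak, probably of empty droplets. Your 7,700 calls match the loading and form one peak, so there is no reason to rerun with `--force-cells`.

Give SoupX the complete raw matrix, the filtered counts and your clusters. Run `autoEstCont` and look at the estimate, which is commonly 0–10% for whole cells. If it is reasonable, run `adjustCounts` and proceed to your B cell comparison.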